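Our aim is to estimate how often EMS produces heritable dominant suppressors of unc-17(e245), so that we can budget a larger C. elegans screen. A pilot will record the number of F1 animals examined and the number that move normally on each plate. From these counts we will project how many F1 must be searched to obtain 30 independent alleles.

Both the pilot and the full screen will use parents given EMS as synchronized L1 to L3 larvae, whose F1 candidates nearly always transmit. After treatment of young adults, most fertile candidates yield no line, so counting movers would overstate the yield and leave the screen too small. We will single every candidate, require suppressed F2 progeny, and count at most one line per parental plate. The full screen will keep the pilot's plating density, and its budget will be 30 × (pilot F1 examined ÷ independent confirmed lines) animals.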